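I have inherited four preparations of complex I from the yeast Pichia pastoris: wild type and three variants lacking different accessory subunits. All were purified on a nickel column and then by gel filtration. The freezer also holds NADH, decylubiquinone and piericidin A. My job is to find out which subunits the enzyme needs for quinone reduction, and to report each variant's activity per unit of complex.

Before thawing anything, I should ask what else could oxidize NADH in these tubes. Pichia has an alternative NADH dehydrogenase, NDH2, which also reduces decylubiquinone but is insensitive to piericidin. In Yarrowia it can survive both of these columns in variable amounts. I don't know whether that happens in Pichia, but if it does, a dead variant will look active and resistant. A blank without enzyme would not warn me.

So I will order deamino-NADH (dNADH), which complex I accepts and NDH2 essentially does not. Each preparation gets 200 µM dNADH and 200 µM decylubiquinone, with and without 1 µM piericidin, and I will follow A340 minus A380. Matching NADH wells will expose carryover as an inhibitor-insensitive rate absent with dNADH.

Inhibited wild type with dNADH sets my baseline. Any variant that sits there and does not respond to piericidin has no detectable activity. I won't divide that rate by complex I content, since doing so would magnify background in the poorest samples. Content gets its own column.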